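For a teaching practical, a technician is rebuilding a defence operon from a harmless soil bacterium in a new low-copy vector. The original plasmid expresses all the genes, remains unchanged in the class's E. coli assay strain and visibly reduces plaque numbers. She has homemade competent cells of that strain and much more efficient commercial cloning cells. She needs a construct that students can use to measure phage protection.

1. Which cells should receive the assembly?

She should transform the assay strain directly, because it already maintains the active system.

2. Why not use the efficient cells first?

Competence does not guarantee tolerance. If the operon harms them, the surviving colonies may all carry broken copies, which later transfer cannot repair.

3. What if whole-plasmid sequencing keeps revealing different inactivating mutations?

She should suspect the host and switch before screening more colonies. Evidence beyond BREX is thin, so she should compare the fractions of intact, protective clones across strains.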